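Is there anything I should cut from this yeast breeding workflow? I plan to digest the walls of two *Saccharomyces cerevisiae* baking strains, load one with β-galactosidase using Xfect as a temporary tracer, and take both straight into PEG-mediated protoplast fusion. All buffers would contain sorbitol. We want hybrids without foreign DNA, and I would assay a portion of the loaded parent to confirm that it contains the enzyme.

Your workflow needs all of those steps. Wall digestion is the one to drop when its only purpose is getting β-galactosidase in with Xfect, since intact *S. cerevisiae* acquires about as much total activity as spheroplasts do. Your cells are headed for fusion, which requires bare plasma membranes to touch. Their walls have to come off however the tracer enters.

Digest both parents in your sorbitol buffer, confirm that a small sample lyses on dilution in water, and gently wash out the lytic enzyme. Give the β-galactosidase 30 minutes with Xfect at room temperature, following the kit for reagent amounts. Incubate the chosen parent with it for 30–120 minutes at 30°C, then wash, maintaining osmotic support throughout.

For your loading check, treat an aliquot with 1% trypsin in sorbitol-supplemented PBS for 5 minutes at 37°C to remove external enzyme. Wash and lyse it, and compare its activity with that of the same number of cells given enzyme without Xfect.

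Keep the digestion and take the remaining protoplasts into PEG as planned.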